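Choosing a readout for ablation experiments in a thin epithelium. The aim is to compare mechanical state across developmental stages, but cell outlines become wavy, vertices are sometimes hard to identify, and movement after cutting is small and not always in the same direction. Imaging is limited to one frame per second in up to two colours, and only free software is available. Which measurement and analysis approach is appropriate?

I'd use signed initial recoil velocity measured by particle image velocimetry (PIV) around a short, standardised line cut. It follows image texture, so you don't need identifiable vertices. Fiji's PIV plugin and Python's OpenPIV are both free.

Use a junction or membrane marker in one colour and a nuclear marker in the other, acquired simultaneously if possible. In thin, overlapping cells, nuclei can lie beneath junctions, and hitting one may give outward movement that mimics tension. The link is uncertain outside the amnioserosa, so check yours with stacks before and after cutting. Aim away from nuclei, score hits blind to direction, and report them separately. If nuclei lie well below the damage, use that colour for myosin or actin.

Record 20 seconds before cutting and 60 afterwards, keeping cut length and orientation consistent. Start with 32-pixel windows and 50 percent overlap, masking the wound. Average movement perpendicular to the cut in a strip on each side, then calculate their separation, with outward positive, to cancel shared drift. Fit the first three to five seconds and subtract the pre-cut rate.

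Use sham cuts to establish the noise floor and a tense tissue to confirm cutting. Immediate inward movement suggests compression, while delayed closure may be healing. Aim for 15 to 20 specimens per stage, treating each as one replicate.

If texture is poor, use kymographs across the cut. If movement stays within noise, try larger circular cuts, which also reveal stress direction. Measure waviness before cutting, as contour length divided by end-to-end distance, for supporting evidence. Report velocity rather than force, since stiffness and drag can also change with stage.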